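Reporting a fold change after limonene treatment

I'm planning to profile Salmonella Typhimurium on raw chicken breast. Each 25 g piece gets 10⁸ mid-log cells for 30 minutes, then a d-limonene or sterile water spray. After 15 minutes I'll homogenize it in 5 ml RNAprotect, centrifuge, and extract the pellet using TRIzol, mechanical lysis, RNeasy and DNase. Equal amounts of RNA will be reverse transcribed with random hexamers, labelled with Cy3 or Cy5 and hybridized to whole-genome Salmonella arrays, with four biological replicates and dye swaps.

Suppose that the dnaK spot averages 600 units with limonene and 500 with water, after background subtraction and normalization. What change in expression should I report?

The spot ratio is 600/500, or 1.2. Reading that as a change in dnaK expression requires the signal to come mainly from Salmonella, so consider what ends up in your pellet.

At roughly 0.05–0.1 pg per cell, 10⁸ bacteria contain about 5–10 µg of RNA. Muscle contains roughly a few hundred micrograms per gram, so 25 g of chicken holds several milligrams or more. You homogenize the whole piece and pellet tissue along with bacteria, and none of the later steps separates their RNA. Even if only a tenth of the chicken RNA came through, it would exceed the bacterial RNA by around a hundredfold.

Random hexamers copy both kinds, including ribosomal RNA, so nearly all your labelled material will be chicken cDNA. The probes favour their Salmonella targets, but those targets will be scarce, and at this excess even slight cross-hybridization could supply much of a spot's signal.

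Having chicken in both groups doesn't cancel this, because a shared added signal pulls ratios towards one. If chicken contributed nothing to this spot, the change would be 1.2-fold. If it contributed 400 units, the change would be 200/100, or twofold. Unequal tissue carryover could also create a small difference where none exists. Ordinary background subtraction doesn't remove material bound to the probe, and normalization, dye swaps and replication can't identify its source.

Instead, rinse the bacteria off the intact surface into RNAprotect, remove debris by coarse filtration or a slow spin, and then pellet them. Check that bacterial 16S and 23S rRNA dominate, and hybridize an uninoculated chicken extract as a control. For samples already extracted, use Salmonella-specific RT-qPCR with validated bacterial reference genes.

You shouldn't report an expression change from these readings. The signal ratio is 1.2, but the true change in dnaK is undetermined and could be considerably larger.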